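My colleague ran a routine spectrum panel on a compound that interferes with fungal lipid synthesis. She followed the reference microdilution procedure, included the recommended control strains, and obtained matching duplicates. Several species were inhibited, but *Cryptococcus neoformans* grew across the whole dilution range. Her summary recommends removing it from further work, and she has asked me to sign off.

The work is sound, but it establishes inactivity only in air. At the roughly 5% CO2 present in the body, this yeast can become more sensitive to membrane-directed drugs, and matching duplicates cannot reveal that. Few compounds have been examined, so hers needs a direct check.

Before signing, I would ask for parallel plates from one suspension, incubated at the same temperature with and without 5% CO2, each with well-grown untreated controls. The species stays if CO2 brings potency near that against the susceptible panel members. Two negative results would justify removal.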